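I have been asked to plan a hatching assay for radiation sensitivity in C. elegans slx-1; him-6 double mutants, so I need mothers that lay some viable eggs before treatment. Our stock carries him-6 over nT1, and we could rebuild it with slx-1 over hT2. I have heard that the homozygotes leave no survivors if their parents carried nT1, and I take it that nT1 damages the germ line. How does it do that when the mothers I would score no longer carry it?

I am asking how before establishing whether. The effect is real: these doubles leave no viable progeny from nT1 stocks, yet hatch about 15–20% of their eggs from hT2 stocks. The culprit could be nT1, but the stocks also keep different repair mutations homozygous, so background might be responsible. A zero from ours describes only that stock, and a genotype needs a second route before I call it lethal. I will outcross each mutation four times, build slx-1/GFP-marked hT2; him-6, and assay eggs from the non-green daughters of green mothers.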